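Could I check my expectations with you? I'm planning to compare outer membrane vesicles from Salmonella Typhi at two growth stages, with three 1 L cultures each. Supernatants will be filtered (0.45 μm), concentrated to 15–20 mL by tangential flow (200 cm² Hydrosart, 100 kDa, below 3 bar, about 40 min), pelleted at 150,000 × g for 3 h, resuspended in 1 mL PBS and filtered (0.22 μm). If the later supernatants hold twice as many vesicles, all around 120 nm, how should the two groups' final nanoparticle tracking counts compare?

Let's follow a vesicle out of the culture. Once it passes the 0.45 μm filter, its parent cells are gone, so production stops. It then spends about 40 minutes circulating through a pump and across the membrane. Could it break or stick? At 120 nm it is far too large to pass a 100 kDa membrane, and it is small and sturdy enough to tolerate ordinary cross-flow. A fixed adsorption loss would penalise the earlier sample more, but to turn twofold into threefold, it would have to remove half of that sample. That is unlikely with a litre of supernatant on a small, low-binding Hydrosart membrane.

Next our vesicle spends three hours being pelleted, then gets resuspended and filtered. Some of its neighbours remain clumped and are caught at 0.22 μm. We may lose a fair share here, but the ratio changes only if that share differs between groups. With equal vesicle sizes and only a twofold difference in load, recovery should be similar unless the filter noticeably clogs.

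At counting, could other material pass for our vesicle? Shed flagella can travel with it, but thin filaments scatter weakly compared with vesicles, and they are more of a problem for protein assays than for this count.

We should therefore expect the later group to give about twice the final particle concentration, with both peaking near 120 nm. Absolute recovery will be incomplete, but the ratio should survive, provided we dilute both into the instrument's linear range and use the same settings.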